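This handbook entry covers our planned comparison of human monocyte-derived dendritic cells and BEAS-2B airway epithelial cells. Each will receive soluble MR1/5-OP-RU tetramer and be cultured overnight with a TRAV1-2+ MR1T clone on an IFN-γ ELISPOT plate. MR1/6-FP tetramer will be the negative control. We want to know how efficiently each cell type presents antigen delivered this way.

1. Give each cell type its own dilution series. Expect half-maximal agonist responses near 0.2 to 1 pM with dendritic cells and 200 pM with BEAS-2B, so doses that suit the epithelial cells are very high for dendritic cells.

2. Run MR1/6-FP at every planned dose, especially the highest, with your clone and each cell type. Although silent when plate-bound, this control can elicit IFN-γ at high concentrations with dendritic cells. The evidence is qualitative and limited to one clone, with no established cutoff, and whether BEAS-2B cells share the effect is unknown.

3. Include matched MR1/5-OP-RU wells to confirm stimulation, and reagent-free wells to define background.

4. If the control rises, narrow down the conditions responsible. Test it plate-bound, soluble without presenting cells, from another lot, and with anti-MR1 antibody 26.5 versus isotype. Try lowering both tetramers together first, although that remedy is unproven.

5. Compare the cell types using only doses at which, for the cell type concerned, the agonist stimulates and MR1/6-FP stays at background.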